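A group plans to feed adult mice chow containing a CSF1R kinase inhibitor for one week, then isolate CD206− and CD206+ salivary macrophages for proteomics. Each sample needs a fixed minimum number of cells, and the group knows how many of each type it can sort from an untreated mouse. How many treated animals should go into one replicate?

If an untreated mouse yields U cells of a subset and treatment leaves a fraction s, then n mice supply nsU cells. To obtain R cells with a 50% margin,

n = 1.5R / (sU), rounded up.

Both samples come from the same pool, so the larger of the two values of n governs.

The decisive term is s. Setting it to one for CD206+ cells assumes they are spared. With brief antibody blockade in the adult mouse submandibular gland, CD11c+CD206− cells fall markedly, but CD206+ findings conflict across labs, spanning relative sparing and major loss. An inhibitor might remove both as well. Taking s as 0.05–0.20 for each, purely as a working assumption, calls for roughly five to twenty times the untreated pool.

To measure sU, feed three or four mice the exact diet for the full week, with as many age- and sex-matched mice on control chow. Percentages cannot supply it, so count one gland with cytometry beads and cross-check the other in IBA1/CD163-stained sections. The group should insert those yields, adjusted for glands harvested and sort recovery, and adopt the larger n.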